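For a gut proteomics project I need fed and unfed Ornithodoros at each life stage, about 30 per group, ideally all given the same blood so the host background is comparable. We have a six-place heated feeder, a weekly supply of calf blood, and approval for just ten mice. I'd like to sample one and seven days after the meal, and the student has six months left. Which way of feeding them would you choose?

I'd use calf blood for every stage, in the heated feeder where possible, and hold the mice in reserve for larvae. Two time points mean 60 fed ticks per stage, which is too much to ask of ten mice.

- Feed heparinized blood at 37°C through stretched Parafilm for about an hour in the dark. Offer it to about 90 per stage, keeping unfed siblings for each time point.
- Use the same donor calf if possible, spread each stage across feeding days, and freeze a sample of every lot.
- Pilot the larvae now, as they're the likeliest to refuse. Try very thin film alongside chick or mouse skin.
- Check your species first. O. moubata larvae don't feed, so fed groups start at first nymphs, while some other species' larvae attach for days and usually need a host.
- O. tholozani larvae struggle with film, so for them pilot immersion at 14 to 32 days old: five per tube in 100 µl of the same blood, overnight at 35°C. Wash three times in PBS, dry and house singly. Meal timing will be less exact, which matters at day one.

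If the larvae aren't feeding within a month, put them on the mice, along with one group of nymphs so you can estimate the host effect against calf-fed nymphs. If identical blood matters more, drop the fed larvae.

Split each 30 into at least three independent pools, and check early that larval pools yield enough protein. Rinse out the gut contents where you can and search against both tick and host databases, because blood proteins will dominate at both time points.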